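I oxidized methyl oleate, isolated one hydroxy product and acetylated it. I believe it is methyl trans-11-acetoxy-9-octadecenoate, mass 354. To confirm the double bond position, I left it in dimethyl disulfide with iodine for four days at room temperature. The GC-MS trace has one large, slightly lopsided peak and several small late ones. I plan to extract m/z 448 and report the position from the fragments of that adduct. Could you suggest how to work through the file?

A quick search for 448 would suggest that the reaction failed, while overlooking its main product. Your acetate is allylic, so it mostly trades acetate for a methylthio group and keeps a double bond. Even after four days, expect roughly 60% of these thioethers and only a quarter tris(methylthio) compounds. Those proportions rest on limited evidence, so check your own trace.

1. Extract m/z 342, which is 12 below your ester.
2. Add 86 to the mass of each group flanking the C9–C11 unit. The heptyl group (99) gives 185, and the ester side (157) gives 243.
3. Follow both ions across the lopsided peak. Sulfur can land on C9 or C11, and these isomers overlap. Report a mixture if they are unresolved.
4. Check the late peaks for tris compounds of mass 436, with fragments at 159 and 217.

This locates only the three-carbon unit. Hydrogenate some untreated acetate over Adams' catalyst and locate the oxygen by alpha cleavage. Oxygen at C11 puts the original double bond between C9 and C10.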